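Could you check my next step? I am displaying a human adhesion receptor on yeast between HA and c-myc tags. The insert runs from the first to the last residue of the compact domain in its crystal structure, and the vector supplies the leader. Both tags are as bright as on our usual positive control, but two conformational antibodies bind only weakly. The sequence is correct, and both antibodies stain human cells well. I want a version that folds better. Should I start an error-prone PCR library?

Yes, build the library. Boundaries need testing first when an insert retains its native signal peptide or a hydrophobic membrane-proximal stretch outside the fold, since either can dim both tags and nearly abolish conformational binding. Your insert contains only the folded domain, and its tags are bright, so there is nothing to trim. An unstable fold is the reasonable reading. Introduce about three nucleotide changes per gene and sort for conformational binding relative to display. Check hits with an antibody withheld from sorting, a heat denaturation curve, and size-exclusion chromatography of the soluble protein.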